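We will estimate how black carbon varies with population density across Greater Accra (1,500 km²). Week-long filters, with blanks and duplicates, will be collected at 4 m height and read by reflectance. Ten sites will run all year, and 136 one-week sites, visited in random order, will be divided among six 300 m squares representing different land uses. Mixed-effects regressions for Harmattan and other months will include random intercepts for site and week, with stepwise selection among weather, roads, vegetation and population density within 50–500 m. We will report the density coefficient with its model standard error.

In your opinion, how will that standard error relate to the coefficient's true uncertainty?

Let's draw the map first. We have 1,500 km² of city, and 136 of our sites sit in six squares totalling 0.54 km². That is about 23 sites per square, roughly 60 m apart. Their larger buffers overlap heavily, so sites in a square have nearly the same population density. Most of our density contrast comes from six neighbourhoods plus the ten year-round sites.

Now we ask what those neighbours share that the predictors miss. Cooking fuel, waste burning, fish smoking and congestion can all raise black carbon across a whole square. Our site intercept handles repeated filters at one site, and our week intercept handles citywide swings, but the model still treats adjacent sites as independent. Random visiting order protects against confounding with time and leaves this spatial dependence intact.

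How much would it take to matter? For a predictor nearly constant within squares, the variance is inflated by roughly 1 + 22ρ, where ρ is the residual correlation within a square. Even ρ of 0.1 gives a factor of 3.2, or 1.8 in the standard error. Plausible values of 0.2 to 0.5 give about 2.3 to 3.5 in the standard error. The year-round sites and any real variation within 50 m buffers soften this, but are unlikely to remove it. Stepwise selection adds further optimism, because we choose among correlated variables and radii and then calculate as though we had specified them beforehand.

We should expect the reported standard error to understate the true uncertainty substantially, roughly two- to threefold and possibly more. The best remedy is to spread the one-week sites over many separate neighbourhoods spanning the density range. If the squares must stay, we should add a square-level intercept or spatial covariance, use small-sample degrees of freedom, fix the density radius in advance, and show how the coefficient moves when each square is dropped.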